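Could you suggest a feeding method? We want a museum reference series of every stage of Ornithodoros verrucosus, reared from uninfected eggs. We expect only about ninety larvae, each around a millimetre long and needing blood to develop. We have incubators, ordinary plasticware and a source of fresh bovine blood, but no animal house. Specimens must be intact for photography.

Your method has to serve an animal that starts very small and grows many times larger. Any arrangement that makes it pierce something to eat may have a lower size limit, so the first meal is the one to plan around. The customary choice, blood under Parafilm, is reasonable for older ticks. If the larvae cannot use it, though, your series will end at its first stage.

This is a known difficulty in O. tholozani, whose larvae are probably too small to attach to membranes. They nevertheless survive overnight immersion in blood and engorge. I would treat that as a lead for your species, and spend only a few larvae testing it.

When they are 14–32 days past hatching, try ten on a membrane and divide another ten between two conical 1.5 mL tubes. Each group of five should lie directly in 100 µL of heparinized bovine blood, overnight in a 35°C bath. Afterwards, wash them three times with phosphate-buffered saline, dry them gently on tissue, and keep the fed ones separately in ventilated tubes, in darkness at 25°C and 80% humidity. If the membrane group feeds well, immersion is unnecessary. If only the immersed group feeds and moults, immerse the rest.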